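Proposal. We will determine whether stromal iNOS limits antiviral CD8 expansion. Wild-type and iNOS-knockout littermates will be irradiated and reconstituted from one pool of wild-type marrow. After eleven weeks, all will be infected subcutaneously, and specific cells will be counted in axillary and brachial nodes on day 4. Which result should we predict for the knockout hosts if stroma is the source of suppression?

Review. Readers will wonder whether effectors have already left the nodes, but your early harvest should answer that.

My concern is that the prediction treats a substantial intervention as the removal of a single activity. Biological functions depend on common parts, so taking out one can cost another that the assay needs. Plant pathologists encounter this when they cut a long secretion signal off a fungal protein and lose a real immune response, possibly because the cut also destabilises the protein.

You intend to remove a restraint on division, which should raise counts, as it does about twofold in intact knockouts. But your assay also needs nodes to capture circulating precursors. If that is lost, lower counts would suggest that stromal iNOS supports expansion, while equal counts could conceal two opposing effects.

Be prepared for lower counts even if your hypothesis is right. Irradiated iNOS-deficient hosts can fail to trap lymphocytes, unlike intact knockouts, though the data are few and the mechanism is untested. Please add unirradiated mice of both genotypes and uninfected controls throughout, and verify that total and bystander cellularity rise comparably in each chimera type. Predict an increase only on that condition, and state that you will report the stromal contribution as unresolved if the knockout hosts' nodes do not swell.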